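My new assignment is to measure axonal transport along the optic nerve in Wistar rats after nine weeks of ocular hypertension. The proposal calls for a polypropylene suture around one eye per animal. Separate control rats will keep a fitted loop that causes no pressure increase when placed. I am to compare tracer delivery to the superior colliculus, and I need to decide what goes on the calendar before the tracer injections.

The empty stretch in the controls' calendar is what I need to fix. In Long Evans rats with nylon on both eyes, snug loops that initially leave pressure alone cause persistent hypertension in something like half of eyes by three to five weeks. Those eyes lose ganglion cells. Similar damage in my controls would make the transport deficit look too small.

It is unsettled whether this carries over to Wistars, polypropylene or one-sided surgery, so I will treat my controls as at risk. I'll leave visible clearance under each loop. With nylon that reduces failures without stopping them all, so I also need awake pressures every week, late in the morning, after habituation and a baseline.

Since my system differs, I'll follow several of the first shams alongside several unsutured rats for at least five weeks. I expect most loose shams to track the unsutured animals. If the sham pressures run higher, I'll slacken the tie and repeat the comparison.

Nine weekly sessions go on the calendar, and only control eyes with at least 80% of readings under 20 mmHg will enter the tracer analysis.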